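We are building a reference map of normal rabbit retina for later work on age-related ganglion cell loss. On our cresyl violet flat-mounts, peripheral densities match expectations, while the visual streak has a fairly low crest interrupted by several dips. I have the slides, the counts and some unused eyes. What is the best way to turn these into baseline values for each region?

First confirm that the streak is stained as strongly as the periphery. Adherent vitreous can weaken central staining, creating false dips and hiding perhaps half or more of the cells at the crest, so correct peripheral densities cannot validate your baseline. Keep dips containing well-stained, well-separated cells, but regard faded ones as unmeasured. If the streak is faded, start with an unused eye and clear its vitreous completely without scraping the retina. This warning comes from fish, and its size in rabbits is uncertain, so check whether your dips survive cleaner preparation.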